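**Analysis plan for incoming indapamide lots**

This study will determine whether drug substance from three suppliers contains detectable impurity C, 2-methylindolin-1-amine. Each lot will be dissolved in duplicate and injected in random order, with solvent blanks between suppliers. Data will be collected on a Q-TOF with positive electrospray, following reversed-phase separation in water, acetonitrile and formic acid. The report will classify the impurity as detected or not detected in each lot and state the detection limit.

**Target ions.** The primary target will be [M+H−2H]⁺ at m/z 147.0917, obtained by subtracting 2.01565 from the protonated mass. The conventional [M+H]⁺ at 149.1073 will provide supporting evidence only. The analyte oxidises so readily that the lighter ion can carry most of its signal, and a conventional search could wrongly clear a contaminated lot. Each ion will have its own ±0.003 Da window, revised according to measured mass accuracy.

**Confirmation of the target.** This default derives from a single compound on a single instrument, and its advantage has not been quantified. A newly prepared standard will therefore be examined in full scan at low collision energy. The ion with the highest reproducible signal-to-noise ratio in spiked indapamide solution will be adopted, even if that reverses the default. Detection near the limit will not depend on seeing the secondary ion.

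**Identification.** Every positive must match the retention time of the impurity C standard. Accurate mass is insufficient because the primary target shares its elemental composition with protonated 2-methylindol-1-amine, an oxidative degradant. That compound will also be injected if obtainable. Coincident peaks of the same shape in both traces will be read as consistent with post-column oxidation. Peaks at other times will be listed separately.

**Response stability.** The ion ratio and response factor will be assessed across the calibration range, with and without drug matrix, and in controls spaced through the batch. Any drift will be investigated before lots are classified, since the degree of oxidation may change.

**Negative results.** Lots without detectable amine will be searched for more oxidised species, including [M+H−4H]⁺ at 145.0760. A negative-mode injection will target the hydrolysis partner, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633. Any products will be compared with any shortfall in indapamide, assayed as [M+H]⁺. Absence of impurity C alone will not be reported as absence of hydrolysis.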